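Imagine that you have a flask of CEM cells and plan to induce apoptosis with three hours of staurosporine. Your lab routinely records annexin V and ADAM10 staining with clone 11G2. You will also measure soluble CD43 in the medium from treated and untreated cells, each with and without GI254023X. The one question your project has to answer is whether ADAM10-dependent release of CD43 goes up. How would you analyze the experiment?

A rushed report would look at the empty 11G2 channel and rule ADAM10 out. Remember that apoptotic CEM cells lose almost all staining with this clone after staurosporine, just when the enzyme is shedding more CD43. That causes trouble whenever someone reads the stain as the amount of protein. To claim that ADAM10 had left the surface, you would need a measurement that bypasses the 11G2 epitope.

But look at what you were asked. Your question concerns activity, and your readout is substrate in the medium. Whether the epitope is hidden or the enzyme departs after cutting, the released CD43 is there to be measured. The standard inhibitor comparison does the job, and you need no additional ADAM10 antibody.

So plate equal numbers of cells, match the solvent, and collect cleared supernatants at the same time. Subtract the CD43 released with GI254023X from that released without it, separately for treated and untreated cells. If that difference is consistently larger after staurosporine across your replicates, conclude that ADAM10-dependent shedding has increased.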